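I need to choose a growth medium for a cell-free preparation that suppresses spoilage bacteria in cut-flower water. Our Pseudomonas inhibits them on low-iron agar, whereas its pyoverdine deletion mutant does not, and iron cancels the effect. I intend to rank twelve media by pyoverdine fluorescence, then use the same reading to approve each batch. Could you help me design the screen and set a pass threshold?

Rank the media by antibacterial activity until you know that fluorescence predicts it. Your mutant may have lost a second antimicrobial along with pyoverdine, and iron could suppress both. If so, the brightest medium might yield a useless product.

1. Purify pyoverdine and confirm by HPLC that it is clean. Test it against the spoilage bacteria on your existing agar, covering the levels your cultures reach, with iron-loaded and solvent controls. This result largely decides whether a fluorescence threshold makes sense.

2. For all twelve media, record both pyoverdine and inhibition, testing every extract on the same agar. A bright but inactive sample warns that fluorescence would pass bad batches.

3. Extract active cells and supernatant with ethyl acetate, saving the aqueous layer, which holds pyoverdine. Separate both phases by reversed-phase HPLC, finishing with a hold at 100% acetonitrile. Assay each fraction beside its counterpart from the mutant.

If activity travels with pyoverdine and culture-level doses explain it, derive your threshold from that dose response. Otherwise, approve batches by bioassay until the active compound is known.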